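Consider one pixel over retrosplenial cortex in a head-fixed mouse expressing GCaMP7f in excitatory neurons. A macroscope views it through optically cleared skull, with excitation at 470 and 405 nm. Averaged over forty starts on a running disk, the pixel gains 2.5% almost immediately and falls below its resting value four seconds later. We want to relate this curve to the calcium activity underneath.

Detected fluorescence is roughly F = S × T, where S is fluorophore output and T is transmission through blood, inward and outward. For small changes, ΔF/F = (F − F0)/F0 ≈ c + h, where F0 is resting fluorescence, c the calcium term and h the fractional transmission change.

Nothing forces h to be slow or negative. Through intact skull, it can rise quickly at running onset and then fall. Glass largely removes that rise but leaves the fall.

Subtracting a scaled violet reference gives c + r, where r = h − k × h405. Since absorption and penetration depend on wavelength, r need not vanish, even when the reference is flat.

One measurement cannot determine two unknowns. In GFP-only mice, however, c = 0, so identical processing reveals r. Match their preparation, expression, optics and running speed, and then, region by region,

c ≈ corrected GCaMP − corrected GFP.

Differing brightness and background make this approximate. Bootstrap mice, then starts, and infer calcium activity only where the difference clearly departs from zero. Evaluate early and late periods separately.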